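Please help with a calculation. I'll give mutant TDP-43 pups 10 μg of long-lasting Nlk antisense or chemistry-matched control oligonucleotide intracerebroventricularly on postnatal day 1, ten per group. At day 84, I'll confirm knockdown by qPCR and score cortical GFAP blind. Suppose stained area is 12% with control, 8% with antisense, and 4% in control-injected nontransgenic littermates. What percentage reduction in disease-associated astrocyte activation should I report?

Report a 50% reduction in disease-associated astrocyte activation, as measured by cortical GFAP-positive area above the nontransgenic baseline.

Healthy cortex already contains some GFAP, so the disease-associated part is the excess over your 4% baseline. Control-treated mutants have an excess of 12 − 4 = 8 percentage points, and antisense-treated mutants have an excess of 8 − 4 = 4 points. The reduction is therefore (8 − 4) / 8 = 50%. Total stained area falls by (12 − 8) / 12 = 33%, but that figure includes normal staining in its denominator and answers a different question.

One might wonder whether the injection or the oligonucleotide chemistry raises GFAP and distorts the calculation. All three groups receive an injection of matched chemistry, however, so any shared increase is already included in the 4% that you subtract. Twelve weeks is also ample time for the acute injection response to subside. Your control-injected littermates are thus a suitable baseline.

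Give the three group means with their spread, treating each mouse as one observation and averaging its sections first. Because the 50% is a ratio of differences, its confidence interval should include the uncertainty in all three groups, which you can obtain by bootstrapping animals within groups. Test the treatment effect by comparing the two mutant groups directly.

Once qPCR confirms knockdown, you could write: “Nlk antisense reduced cortical GFAP-positive area from 12% to 8% at day 84, compared with 4% in nontransgenic littermates, corresponding to a 50% reduction in the disease-associated increase.”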